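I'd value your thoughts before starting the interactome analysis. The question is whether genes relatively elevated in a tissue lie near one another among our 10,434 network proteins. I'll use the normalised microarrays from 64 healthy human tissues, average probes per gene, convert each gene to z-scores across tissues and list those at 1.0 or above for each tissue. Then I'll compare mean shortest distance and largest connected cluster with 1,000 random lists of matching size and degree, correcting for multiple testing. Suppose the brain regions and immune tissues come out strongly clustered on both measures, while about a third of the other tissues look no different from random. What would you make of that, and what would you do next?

The arrays measure hybridisation, and a z-score shows where that signal is high relative to the other tissues. If elevated genes had no tendency to be network neighbours, their distances and cluster sizes should resemble those of the random lists. Matching size and degree removes the main ways of getting clustering trivially.

The cutoff of 1.0 is lenient, admitting roughly a sixth of genes if values are normally distributed. Some will be unexpressed genes whose background happens to run high. To create a false result, those entries would need to be preferentially connected to each other, which probe noise is unlikely to achieve. They mostly dilute real structure, so the cutoff could change borderline calls but is unlikely to explain strong clustering on both measures.

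Related samples also deserve thought. Brain regions share much of their expression, as do immune tissues, so their agreement represents a few shared programmes and not many independent confirmations. This limits the counting without undermining the clustering.

The sensible reading is that genes relatively elevated in brain and immune tissues do lie near one another in this network, plausibly reflecting synaptic and immune signalling machinery. The other third show no detectable clustering, which could reflect weaker signatures, mixed cell types or sparse interaction coverage. Next, repeat at cutoffs of 1.5 and 2.0 with background-level probes removed, compare effect sizes with related tissues grouped, and identify the functions within the largest clusters. The analysis can proceed as planned.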